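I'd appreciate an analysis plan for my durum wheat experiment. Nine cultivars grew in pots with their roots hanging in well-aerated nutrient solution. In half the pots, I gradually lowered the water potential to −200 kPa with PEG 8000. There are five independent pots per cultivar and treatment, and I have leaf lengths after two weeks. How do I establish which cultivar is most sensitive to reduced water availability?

Most researchers would start by comparing proportional leaf shortening, and you should do just that.

That reading needs caution when plants grow in drying soil. At a matric potential of −200 kPa, even loose loamy sand can become strong enough to impede roots and restrict leaves, so the apparent drought ranking may reflect hardness. Your roots hang in liquid, with nothing to harden around them. You have no need for penetrometer readings or loaded sand columns.

Average the length of the same numbered leaf within each pot, so that you have five independent values per group. For every cultivar, divide the PEG mean by the control mean. Fit cultivar, treatment and their interaction to the logged pot values, and use that model to obtain confidence intervals and compare responses, allowing for multiple comparisons.

The cultivar retaining the smallest fraction of its leaf length is your most sensitive, provided the data distinguish it from its neighbours. Describe the result as seedling sensitivity to low water potential imposed with PEG.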